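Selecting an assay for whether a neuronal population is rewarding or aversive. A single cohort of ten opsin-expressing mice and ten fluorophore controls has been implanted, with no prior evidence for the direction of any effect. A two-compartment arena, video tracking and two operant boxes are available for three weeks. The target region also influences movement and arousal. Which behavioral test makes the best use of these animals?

Use real-time place preference, which detects either direction, followed by a stimulation-free test, since altered movement alone can mimic preference or avoidance.

1. In week one, record a tethered baseline, then run three daily 20-minute sessions with one counterbalanced side paired with light. For ChR2, use 20 Hz and 5 ms at 1, 5 and 10 mW, one power per session, counterbalancing order in both groups. Stronger drive might weaken or even reverse an effect, so check before assigning a direction. Test without light the next day.
2. In week two, reverse sides and repeat at the lowest effective power, comparing shifts against controls. Measure light-evoked speed changes separately at each power.
3. In week three, use the operant boxes for self-stimulation with active and inactive ports if mice preferred the light, or responding to switch it off if they avoided it.

A bias that persists without light is your best evidence of reward or aversion at that power.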